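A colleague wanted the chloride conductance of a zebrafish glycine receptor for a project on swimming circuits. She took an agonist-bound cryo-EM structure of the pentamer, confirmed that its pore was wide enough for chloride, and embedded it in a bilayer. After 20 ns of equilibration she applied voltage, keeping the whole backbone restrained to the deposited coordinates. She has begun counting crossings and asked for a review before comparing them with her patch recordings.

First let the receptor relax for about a microsecond without backbone restraints or voltage, and use the relaxed coordinates for the current calculation. An open pore does not guarantee open entrances. Ions may arrive mainly through lateral windows between the extracellular subunits, and restraints preserve any narrowing there. Entry from outside can then be severalfold too slow. Loosening can take hundreds of nanoseconds, far beyond her equilibration.

1. Hold the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns, and equilibrate freely for 25 ns.
2. Run about four free 1 µs replicates, retaining the agonist with distance restraints near 0.25 kcal/mol/Å².
3. Follow domain RMSDs, pore hydration, and the pore, apical and lateral radii. Drop everything before they level off.
4. Before seeing any currents, pick at least two later frames with wet pores and typical windows.
5. Restrain each backbone to its own frame at 5 kcal/mol/Å², keeping the deposited model as a control.
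6. Apply 0, ±100 and ±250 mV through E = V/Lz, where Lz is box height. Use at least three 150 ns runs per voltage, longer if crossings are rare.
7. Divide net transferred charge by time, fit each polarity separately, and compare both slopes and their ratio with the recordings.

Because chloride is negative, poor entry from outside would reduce outward current. If unexpected asymmetry remains, sort crossings by entrance and see whether it disappears with the transmembrane domain alone.

Collapsed pores are unusable. Holding only the pore during relaxation is an untested fallback. The procedure has limited support, from a cation channel, and can overshoot, so her control is needed to show whether it helps this receptor.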